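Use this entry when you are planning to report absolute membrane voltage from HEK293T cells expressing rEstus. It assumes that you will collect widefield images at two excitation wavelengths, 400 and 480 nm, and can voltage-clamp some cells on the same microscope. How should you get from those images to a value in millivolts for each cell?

1. Image at 23 °C and pH 7.4 through 400/10 and 480/10 nm excitation filters and a 525/50 nm emission filter. Fixed conditions keep sessions comparable.
2. Acquire six pairs at 1 s per wavelength and average the last five, allowing the ratio to stabilize.
3. **Draw along the membrane and inspect both channels.** Remove poorly localized sections and any that cross internal spots. These spots are bright at 400 nm yet easily missed at 480 nm. A filled outline includes them, lowering the ratio so that the cell reads too depolarized against a membrane-based curve.
4. Calculate R = (F480 − background480)/(F400 − background400) from matching pixels. Get the background right, because F400 is faint and overlaps autofluorescence.
5. Treat clamped cells identically so that their curve applies to your samples. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
6. Flag ratios near the plateaus, where small errors produce large voltage changes. Convert the others using V = Vhalf − k·ln[ΔR/(Rmax − R) − 1].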